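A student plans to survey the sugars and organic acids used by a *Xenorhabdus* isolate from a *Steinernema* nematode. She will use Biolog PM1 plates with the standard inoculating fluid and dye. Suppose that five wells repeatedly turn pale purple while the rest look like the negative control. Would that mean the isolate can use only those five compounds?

Color forms when respiring cells reduce the dye. That requires both a usable substrate and cells able to function in the surrounding fluid. The five positives meet both conditions and count. A colorless well could fail either one.

The second failure is known in the related *Photorhabdus*, which respires poorly in standard IF-0a, possibly through inhibition or missing nutrients. For *Xenorhabdus*, it is a risk to check.

To separate the conditions, hold the substrate constant and vary the fluid. Run IF-0a beside ammonium-free modified M9 at 28°C, with identical dye, cell density, 20 mM mannose and 0.05% Casamino Acids. Because Casamino Acids also supply carbon, measure each against a mannose-free blank.

Color in M9 alone means the base fluid matters. Equally strong color clears supplemented IF-0a for mannose, with weaker substrates still to check. No color calls for checking inoculum, viability and mannose use.

She should withhold judgment on the negatives and, if M9 performs better, repeat PM1 in the complete M9 recipe, starting with 0.05% w/v Casamino Acids.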